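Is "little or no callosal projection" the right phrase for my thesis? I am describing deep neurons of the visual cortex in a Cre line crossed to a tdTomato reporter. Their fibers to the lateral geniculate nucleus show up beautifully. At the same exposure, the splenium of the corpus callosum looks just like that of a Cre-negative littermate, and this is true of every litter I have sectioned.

That phrase could dismiss a real pathway as minor when your label simply cannot show it. The geniculate fibers prove that you can see bundled axons, but thin, dispersed ones may remain invisible in every litter. Nor can you recognize incoming branches in the opposite cortex, which has red neurons of its own.

For now, write: "We detected no callosal labeling with this reporter, which does not rule out a contralateral projection."

To go further, put a strongly expressing Cre-dependent GFP virus into just one hemisphere, for example 200 nL of AAV2-CAG-Flex-ArchT-GFP, and wait three to four weeks. Include large injections and several source areas, because small injections can miss the pathway. Verify that the GFP cell bodies contain tdTomato and stay within the intended layer and side. Then examine consecutive sections of the opposite visual cortex as well as the splenium, since you may find branches without finding their crossing. Report any negative result with its injection sites and sizes.

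How often reporters miss pathways is not established, so your own line needs this test.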